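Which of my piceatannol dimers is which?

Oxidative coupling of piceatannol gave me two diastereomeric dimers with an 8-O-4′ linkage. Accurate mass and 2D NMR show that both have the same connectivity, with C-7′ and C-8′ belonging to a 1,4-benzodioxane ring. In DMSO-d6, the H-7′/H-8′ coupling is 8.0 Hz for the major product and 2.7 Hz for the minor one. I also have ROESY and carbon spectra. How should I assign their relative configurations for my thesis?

You can use the couplings in the normal way. The major product is trans and the minor product is cis.

Couplings in DMSO-d6 do fail for open-chain 8-O-4′ stilbene dimers with a hydroxyl or alkoxy group at C-7′. Their diastereomers show almost identical values, probably because rotation about the C-7′–C-8′ bond averages several conformers. In your products, that bond is part of a six-membered ring. It cannot turn freely, so the usual relationship between dihedral angle and coupling remains informative.

1. Confirm the two oxygenated methines in each HSQC spectrum, and check by COSY that their protons are coupled to each other.

2. Measure the splitting at both protons. Multiply the line separation in ppm by the proton frequency in MHz to obtain hertz. The two doublets should agree within your resolution.

3. Compare with the ordinary benzodioxane values. The trans isomer prefers to place both aryl groups pseudoequatorially, leaving the hydrogens nearly anti and giving about 8 Hz. In the cis isomer the hydrogens are gauche, giving about 2–3 Hz. Your products fit these expectations well.

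4. Look at the ROESY spectra for support. The cis hydrogens are closer together and should give the stronger mutual correlation. Treat this as secondary evidence, because coupled protons can produce artifacts in that experiment.

5. Report each assignment with its coupling, solvent and field strength. Use cis and trans, which are the appropriate descriptors for this ring, and state that they are relative configurations. Absolute configuration would require separate evidence, and products of an achiral oxidation should be racemic.

Tabulate the carbon shifts as part of the routine characterization, but do not interpret them using trends from open-chain dimers. The spectra you already have are sufficient for this assignment.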